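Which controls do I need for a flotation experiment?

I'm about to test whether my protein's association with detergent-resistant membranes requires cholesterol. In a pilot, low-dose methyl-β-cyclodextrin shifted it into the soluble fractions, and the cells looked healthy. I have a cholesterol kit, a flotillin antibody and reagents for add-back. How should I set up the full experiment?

**Best answer:** Most people pair the kit with a rescue, but that cannot tell you everything the reagent removed. Low doses can shift a protein while depleting phosphatidylcholine and sphingolipids, even when total cholesterol barely moves. Add-back may work anyway, perhaps by tightening lipid packing.

Grow vehicle, treatment, add-back and time-matched recovery dishes for at least three independent repeats. Isolate membranes without detergent, assay protein and cholesterol, and blot total target and flotillin. Above all, extract with chloroform and methanol and quantify those other two classes, using calibrated thin-layer chromatography or mass spectrometry. Work per milligram of protein, with loss equal to 1 − treated/vehicle.

Even if your kit shows nothing, keep the dose and score the gradients as buoyant signal over total signal.

A selective cholesterol drop, with both level and flotation restored to baseline, supports your hypothesis. If several lipids drop, claim only cyclodextrin sensitivity reversed by cholesterol loading. Follow up by suppressing cholesterol synthesis. Published results go both ways, so see which pattern your cells give.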